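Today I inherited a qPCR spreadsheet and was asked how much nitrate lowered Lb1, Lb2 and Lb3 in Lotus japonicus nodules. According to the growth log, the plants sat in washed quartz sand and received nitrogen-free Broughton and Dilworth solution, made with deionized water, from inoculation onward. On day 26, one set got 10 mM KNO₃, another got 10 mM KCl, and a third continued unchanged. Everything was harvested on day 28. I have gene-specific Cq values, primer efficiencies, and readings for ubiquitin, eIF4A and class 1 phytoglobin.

The obvious move is to compare the nitrate set with the unchanged set. Is there any reason I shouldn't? That ratio understates repression when the everyday feed contains a little nitrate. Even 0.5 mM, which permits nodulation, can take away something like half of a leghemoglobin transcript, leaving the control partly repressed. But the log says these plants had nitrogen-free solution from inoculation, and the sand and water offer no real nitrate source. My baseline is sound, and the ordinary comparison stands.

I'll convert Cq values to efficiency-corrected quantities, confirm that ubiquitin and eIF4A are stable, and divide by their geometric mean. For each gene, fold repression will be unchanged expression divided by nitrate-treated expression, with an interval from the biological replicates. The shared harvest date takes care of age.

As usual, I'll check that KCl did little and that class 1 phytoglobin went up with nitrate. Then I'll send back three fold changes, described as transcript responses. I need neither a correction factor nor new plants.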